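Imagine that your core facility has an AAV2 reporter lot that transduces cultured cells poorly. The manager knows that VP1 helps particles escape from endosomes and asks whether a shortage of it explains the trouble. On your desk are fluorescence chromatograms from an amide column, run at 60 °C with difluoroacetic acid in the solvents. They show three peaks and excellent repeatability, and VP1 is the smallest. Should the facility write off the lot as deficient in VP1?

Before you answer, look at the oven setting. We habitually separate intact proteins hot, but this is hydrophilic interaction chromatography. Proteins are retained by entering a water-rich layer, a process thought to release heat, so warming loosens their hold. For AAV2, VP1 then crowds into VP2, and the software books part of it under the wrong name. At 60 °C you can lose about half of the VP1:VP2 ratio, enough to reverse their order. You still see three summits, and the mistake repeats beautifully. Your column could have manufactured the very shortage you were asked about.

So first, and above all, bring the column down to 25 °C. Keep 0.1% difluoroacetic acid in both water and acetonitrile. On a wide-pore 2.1 × 150 mm column, load at 85% acetonitrile, then try 64.5% to 58.5% over 21 minutes at 0.1 mL/min. Give the peaks extra time to emerge.

Second, assign them. VP3 comes first, then VP1, then VP2. A little peak between VP3 and VP1 is probably modified VP3, so give it its own integration window.

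Third, run that sample at 45 and 60 °C as well. Does VP2 gain what VP1 loses? That signals overlap. Keep the temperature that best resolves them, provided recovery and carryover are acceptable. This check matters because the evidence for 25 °C is narrow.

Fourth, calculate copies as 60 × (Aᵢ/Wᵢ) / Σ(Aⱼ/Wⱼ), with A for area and W for tryptophan count. This adjusts approximately for brightness, but it cannot unmix peaks.

Fifth, cross-check by deconvoluted intact mass spectrometry, summing extracted ion areas over each protein's proteoforms and normalizing to 60. Neither detector gives absolute composition, so compare against a well-performing lot measured identically.

Now you can answer the manager. If overlap remains and you lack that cross-check, give only the combined VP1 and VP2, and say that a VP1 deficiency has not been established.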